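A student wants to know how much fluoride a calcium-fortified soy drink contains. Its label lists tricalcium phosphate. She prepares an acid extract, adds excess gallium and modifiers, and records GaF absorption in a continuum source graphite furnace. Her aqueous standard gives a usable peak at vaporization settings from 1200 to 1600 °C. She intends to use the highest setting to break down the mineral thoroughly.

**Which setting should she choose?** She should scan standard and extract from 1000 to 1600 °C and work just above the signal maximum, typically at 1300 °C, where GaF already forms efficiently.

**What would extra heat do?** Calcium would begin taking up fluorine, probably as CaF, cutting recovery by perhaps a fifth. Phosphate's overlapping absorption would also increase. Her standard contains neither substance and gives no warning.

**How can she check her choice?** Since these magnitudes are uncertain, she should measure known fluoride with and without each interferent at her extract's concentrations.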